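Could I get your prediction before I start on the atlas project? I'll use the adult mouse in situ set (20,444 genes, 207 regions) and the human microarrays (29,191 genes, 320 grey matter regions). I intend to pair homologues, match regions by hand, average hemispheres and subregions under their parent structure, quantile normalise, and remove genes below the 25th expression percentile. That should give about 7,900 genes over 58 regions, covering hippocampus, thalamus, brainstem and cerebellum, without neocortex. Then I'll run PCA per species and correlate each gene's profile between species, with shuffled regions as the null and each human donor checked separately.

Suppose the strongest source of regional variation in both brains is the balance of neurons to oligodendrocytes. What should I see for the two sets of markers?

My first thought is to ask what each step removes besides noise. Homologue pairing and the expression filter discard most genes, which could hurt if they selectively removed one marker class. But myelin transcripts and many neuronal transcripts are abundant and well conserved, and a cell composition signal is shared across hundreds of genes. Nearly all of those would have to go for the axis to vanish, which is unlikely with 7,900 retained.

Averaging subregions also blurs fine contrasts, and omitting neocortex removes a large neuron-rich territory. To erase the pattern, these steps would have to leave regions of similar composition. Yet hippocampus and cerebellar cortex contain densely packed neurons, while much of the brainstem and thalamus is rich in myelinated fibres. Plenty of contrast remains, although cerebellum's distinctive expression could tilt the first component or claim another.

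Then I consider the measurements themselves. In situ staining compresses strong signals, human dissections include some neighbouring white matter, and quantile normalisation removes overall intensity differences between regions. These effects will alter magnitudes and weaken agreement between species. Reversing the pattern would require reordering the regions wholesale, whereas a myelin-rich region should still rank high for myelin genes on both platforms.

I therefore expect neuronal and oligodendrocyte markers to load predominantly at opposite ends of the first principal component in each species. Their average regional profiles should be negatively correlated within a species, with oligodendrocyte markers higher in brainstem and much of thalamus, and neuronal markers higher in places such as hippocampus. The component's sign is arbitrary, so align it before comparing species. Between species, both sets should show positive gene-by-gene correlations, above the shuffled null and probably above the typical gene. The same direction should recur in individual donors, with more noise, and neuronal markers will probably scatter more because many belong to particular subtypes.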